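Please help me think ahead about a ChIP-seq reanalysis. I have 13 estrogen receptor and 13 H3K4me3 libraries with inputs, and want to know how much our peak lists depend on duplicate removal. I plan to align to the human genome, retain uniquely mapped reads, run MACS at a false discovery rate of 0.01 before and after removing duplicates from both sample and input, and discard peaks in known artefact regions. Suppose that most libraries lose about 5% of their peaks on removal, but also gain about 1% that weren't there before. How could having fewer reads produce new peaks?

A peak is called on its height relative to the expected background, and you are changing both. MACS estimates local background from the input, so removing a stack of input duplicates can lower the bar at a site whose ChIP reads were mostly distinct. Removal also changes the library totals used for scaling and the genome-wide background rate. A site that loses proportionally fewer reads than its background can become more significant.

You might wonder whether this is just a quirk of MACS. Its model does determine which borderline sites cross the threshold, so another caller could give different percentages. But any method comparing ChIP with input can behave this way, and your question concerns your own MACS lists, so that doesn't undermine the comparison. Do use --keep-dup all for the first run, since MACS otherwise filters duplicates itself.

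The likeliest explanation for your 1% gain is that marginal sites cross the cutoff once the background and scaling change. Expect them to be weak peaks with q-values just above 0.01 beforehand, often where the input lost duplicates. Match peaks by overlap so that split or shifted peaks don't count as new. Losing 5% and gaining 1% is entirely coherent, and means your lists depend only modestly on duplicate removal.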